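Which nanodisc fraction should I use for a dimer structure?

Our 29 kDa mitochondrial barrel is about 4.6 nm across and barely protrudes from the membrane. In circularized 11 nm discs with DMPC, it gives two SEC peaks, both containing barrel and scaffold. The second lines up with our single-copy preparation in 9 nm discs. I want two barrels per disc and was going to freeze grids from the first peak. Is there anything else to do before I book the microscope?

Keep both peaks, pool them separately, and count barrels in cryo-EM class averages from each. Your pairs may well be in the second peak. A circularized belt cannot lengthen, so another barrel takes the place of lipid. One copy can sit in a broad, lipid-filled disc while two form a compact particle that elutes later.

Before your session, work through these checks.

1. Compare widths. Subtracting about 2 nm from the disc diameter leaves a 9 nm bilayer. Two of your barrels span 9.2 nm, so expect a pair to make an oval, lipid-poor disc.

2. Estimate the lipid count with N = 2(A − nP)/a. The area inside the belt, A, is about 64 nm². The footprint including the pore, P, is about 16.6 nm², n is the copy number, and a is about 0.6 nm² per lipid. That gives roughly 160 lipids with one barrel and 100 with two, and deformation lowers the latter further.

3. Make a provisional assignment. The extra barrel adds 29 kDa, removes nearly 40 kDa of lipid, and contributes little external bulk. Pencil in two copies for the later peak. Its match to your 9 nm sample does not establish occupancy, because the scaffolds differ.

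4. Cross-check by gel densitometry, calibrated with known amounts of both proteins. Each disc has two belts, so n is twice the barrel-to-scaffold molar ratio. A ratio of 0.5 means one copy, and 1 means two. Total particle mass may be too similar to separate them.

5. Image the 9 nm reference too. Discs can shrink below their nominal size and retain little lipid, and a tight belt may alter the protein's conformation.

Evidence for reversed elution is limited, and the lipid explanation is inferred from structures and geometry. The usual order may hold with large soluble domains, roomy or expandable discs, or aggregates, so let your images decide.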